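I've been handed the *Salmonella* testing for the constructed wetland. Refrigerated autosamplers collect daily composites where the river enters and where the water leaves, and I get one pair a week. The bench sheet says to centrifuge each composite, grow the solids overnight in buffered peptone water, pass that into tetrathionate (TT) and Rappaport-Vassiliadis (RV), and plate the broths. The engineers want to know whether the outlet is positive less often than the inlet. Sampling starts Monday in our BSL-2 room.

Their answer depends on whether I can trust a negative. On this sheet, everything has to get through TT or RV, and surface water *Salmonella* can fail in both while remaining culturable in the peptone water. If stress is the reason, which is unproven, cells that have spent days in the wetland might be missed more often. I could end up crediting the wetland for losses in my own tubes.

What I need most is an XLT-4 plate streaked straight from every pre-enrichment. It has to start Monday, because adding it midway would confound the time series.

On day one, I'll put the solids in 100 mL buffered peptone water with novobiocin at 40 mg/L and shake for 20–24 hours at 42°C.

On day two, I'll streak the direct plate. I could refrigerate the culture and wait for the broth results, but that risks storage losses. I'll also pipette 1 mL into 10 mL TT at 37°C and 0.1 mL into 10 mL RV at the standard 42°C, both for 20–24 hours. The broths stay, as I can't assume the plate catches everything they do. If we can get modified semisolid RV for the whole project, it gets 0.1 mL and the same time at 37°C.

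On day three, each broth and any spreading growth goes onto its own XLT-4. All XLT-4 plates sit at 37°C, with readings at 24 and 48 hours. I'll purify up to three suspects and confirm them by PCR.

One confirmed isolate from anywhere makes the composite positive. I won't enter "not detected" until everything, including the direct plate, is negative.

The basis for this is thin, and composites and warmer RV may change the payoff. I'll log routes separately and work out, by month and by end of the wetland, what fraction of positives escaped both broths. Then I'll see whether any inlet–outlet difference or seasonal pattern survives their inclusion.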